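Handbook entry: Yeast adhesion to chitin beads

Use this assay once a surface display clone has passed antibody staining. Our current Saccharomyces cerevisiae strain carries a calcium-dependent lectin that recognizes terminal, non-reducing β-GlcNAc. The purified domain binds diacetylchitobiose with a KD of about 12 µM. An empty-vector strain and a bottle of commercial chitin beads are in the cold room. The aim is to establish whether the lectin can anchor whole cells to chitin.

1. Rinse the beads and keep half untreated for comparison. Used alone, these can give a false negative. Each chain has one suitable end, often buried, and avidity requires several within reach.
2. **Partially digest the other half with chitinase.** This step matters most, because internal cuts create new ends. As an unvalidated start, try Trichoderma viride endo- and exochitinases at 0.1–1 mg/mL, pH 6 and 25 °C for 15, 60 and 240 minutes.
3. Wash thoroughly, because released sugars compete.
4. Mix fluorescently stained cells and beads 3:1 in medium with 10 mM CaCl₂, which supports binding. Test both strains on treated and untreated beads to reveal background sticking.
5. To remove loose cells, add 1 mL medium to 200 µL of mixture, invert and wait two minutes. Invert, settle for ten seconds and remove the supernatant. Repeat once.
6. Score attached/(attached + free) in about ten fields. Cell clumps alone are not bead adhesion.
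7. Adopt the mildest digestion that separates the strains and preserves the beads. End exposure is inferred, so let this comparison guide you.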